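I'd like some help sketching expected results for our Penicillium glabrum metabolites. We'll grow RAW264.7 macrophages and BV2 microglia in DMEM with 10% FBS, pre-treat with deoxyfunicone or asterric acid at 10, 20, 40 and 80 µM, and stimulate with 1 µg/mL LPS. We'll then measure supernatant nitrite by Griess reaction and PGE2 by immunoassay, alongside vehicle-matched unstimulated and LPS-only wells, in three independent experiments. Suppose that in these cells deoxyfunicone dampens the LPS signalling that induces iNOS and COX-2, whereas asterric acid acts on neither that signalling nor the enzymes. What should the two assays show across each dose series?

LPS induces iNOS and COX-2, so both cell lines should go from low baseline nitrite and PGE2 to much higher levels over roughly 18 to 24 hours. Dampening that signalling reduces both enzymes and therefore both products.

Cell damage could also lower the readings. For deoxyfunicone, that would steepen a decline you already expect, and a parallel viability measurement would show whether it contributes at the top doses. To change the pattern, asterric acid would have to disable a substantial share of the cells. It is a largely ionised acid, used at no more than 80 µM in 10% serum, and nothing here suggests that it would.

Sketch deoxyfunicone as a dose-dependent fall in both nitrite and PGE2, from the LPS-only level towards baseline, possibly flattening at the higher doses. The size of the fall need not match between assays or cell lines. Sketch asterric acid as flat at the LPS-only level, within experimental scatter, from 10 to 80 µM in both assays and both lines.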